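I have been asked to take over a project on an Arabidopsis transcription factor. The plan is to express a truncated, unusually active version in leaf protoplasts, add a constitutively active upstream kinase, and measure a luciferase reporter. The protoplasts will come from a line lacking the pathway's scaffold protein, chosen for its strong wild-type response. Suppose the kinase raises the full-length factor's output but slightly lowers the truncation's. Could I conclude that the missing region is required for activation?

I need to repeat the comparison in protoplasts that have the scaffold before I conclude anything. Removing a scaffold can change the signalling route as well as the baseline.

I know of this problem in fly wing discs. Without the scaffold Cos2, overexpressed membrane-tethered Fused can stimulate wild-type Ci yet reduce the activity of a hyperactive deletion that responds strongly with Cos2 present. Nobody knows why it falls. My plant proteins may behave differently, so I will allow for a decrease without expecting one.

That gives me eight groups: full-length and truncated factor, each with and without kinase, each with and without scaffold. I want the tested version to be the only source of the factor, and I will normalize to a shared control in each experiment. Every response gets measured against that protein's own no-kinase value in the same background. I will also blot for the factor, since less signal might just mean less protein.

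Next I should map the truncation against the known kinase sites. It could remove an inhibitory region and activating sites at once, so I will need point mutants before assigning a role to any site.

I also want a counterpart to the fly's anterior-posterior border, where normal signalling can activate variants that barely respond in clones. I will apply the natural stimulus to scaffold-containing material, with and without endogenous kinase activity. That could hide a partial defect, so the overexpression assay stays.

If the drop becomes part of my argument, I will confirm it in cells that differ only in added kinase, checking that the full-length factor rises. Then I will try kinase-dead protein. A similar drop would implicate excess protein, while no drop would implicate catalysis.

If both versions rise without the scaffold, I can use that line. If only the full-length factor does, I will judge the truncation with the scaffold present and under the natural stimulus.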